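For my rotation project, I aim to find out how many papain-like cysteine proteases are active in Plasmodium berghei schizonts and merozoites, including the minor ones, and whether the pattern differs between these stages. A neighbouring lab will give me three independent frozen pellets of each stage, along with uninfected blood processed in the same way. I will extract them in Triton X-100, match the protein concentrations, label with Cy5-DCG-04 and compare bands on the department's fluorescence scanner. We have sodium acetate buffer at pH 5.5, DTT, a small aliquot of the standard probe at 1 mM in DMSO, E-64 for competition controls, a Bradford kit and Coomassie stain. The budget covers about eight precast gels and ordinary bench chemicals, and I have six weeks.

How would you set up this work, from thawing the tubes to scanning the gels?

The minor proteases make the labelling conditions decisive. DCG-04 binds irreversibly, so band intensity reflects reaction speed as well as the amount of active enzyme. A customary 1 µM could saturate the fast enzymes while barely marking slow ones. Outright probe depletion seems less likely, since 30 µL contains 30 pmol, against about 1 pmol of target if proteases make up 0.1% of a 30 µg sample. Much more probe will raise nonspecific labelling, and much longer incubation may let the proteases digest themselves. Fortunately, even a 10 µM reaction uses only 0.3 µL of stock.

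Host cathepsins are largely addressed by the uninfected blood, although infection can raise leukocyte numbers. If extra probe and time both carry a cost, is there a way to make the probe itself more selective? There is, although it rests on limited experimental evidence and does not follow from the kinetics. Standard DCG-04 is an ethyl ester, which in parasite lysates tends to mark many unrelated proteins that can cover scarce proteases. The free acid usually gives cleaner lanes.

Prepare it fresh from 1 µl of stock, 8 µl water and 1 µl of 100 mM NaOH, allowing one hour and no longer. Meanwhile, thaw on ice, extract in acetate with Triton and 2 mM DTT, and equalise protein. After 30 minutes with or without 10 µM E-64, label at 1 µM for an hour in darkness, boil in reducing buffer, run and scan.

Spend one gel on ester beside acid, with competition for each, to confirm the improvement. Use the acid for all replicates, and score only competed bands that uninfected blood lacks.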